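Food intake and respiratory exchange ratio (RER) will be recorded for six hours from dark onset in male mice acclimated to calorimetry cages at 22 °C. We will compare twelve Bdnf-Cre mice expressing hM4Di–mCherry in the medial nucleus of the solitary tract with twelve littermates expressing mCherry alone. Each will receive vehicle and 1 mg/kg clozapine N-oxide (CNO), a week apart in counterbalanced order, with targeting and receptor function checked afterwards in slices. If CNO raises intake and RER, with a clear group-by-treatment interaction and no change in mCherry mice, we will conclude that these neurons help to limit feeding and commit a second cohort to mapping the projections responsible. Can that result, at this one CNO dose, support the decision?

The first concern with a single dose is that CNO, or the clozapine formed from it, could alter feeding independently of hM4Di. Your mCherry littermates receive the same dose, however, so an off-target effect alone would not produce the interaction you require. Comparing each mouse with its own vehicle session accounts for baseline effects of receptor expression, while counterbalancing and a week of washout address order and carryover. More doses would describe the size and range of the effect, but your decision only requires that it exists.

Mice already eat heavily at dark onset, and 1 mg/kg may inhibit the neurons only partly. Either could hide an effect and make a null result ambiguous, but neither would create a positive one. Likewise, 22 °C imposes a mild thermogenic demand, but both groups share it under both treatments.

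Could the effect come from the wrong cells? Spread into the area postrema or dorsal motor nucleus of the vagus would matter, but your targeting check addresses that, and the slice work tests whether the receptor is functional.

That leaves the meaning of the readouts. Eating more generally raises RER by shifting fuel use towards carbohydrate, so the two are not independent evidence. This would undermine a claim that the neurons control fuel selection directly, but you claim only that they help to limit feeding, which increased intake during inhibition supports. Nor does that claim depend on knowing the downstream route, which is what the second cohort is for.

So yes, the result you describe would support both the conclusion and the projection mapping at this one dose. Go ahead as planned.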